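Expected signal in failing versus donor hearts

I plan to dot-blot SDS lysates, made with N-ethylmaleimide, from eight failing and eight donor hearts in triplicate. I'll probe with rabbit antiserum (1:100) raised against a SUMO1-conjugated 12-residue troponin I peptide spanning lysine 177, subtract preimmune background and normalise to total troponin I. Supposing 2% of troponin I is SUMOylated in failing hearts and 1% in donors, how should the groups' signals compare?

A SUMOylated troponin I molecule is vulnerable to SUMO proteases while the tissue awaits freezing, and donor and failing hearts may wait under different conditions. Once it meets SDS and N-ethylmaleimide, those enzymes stop, so prompt, matched collection should largely preserve the difference.

It then lands on the membrane beside 50–100 unmodified copies and every other protein in the lysate. The antiserum arriving at 1:100 was raised against both the troponin peptide and SUMO1, and only some of its antibodies, if any, require the junction. Those recognising the peptide can bind the unmodified neighbours. If these bind just a tenth as well as the conjugate, the signals are roughly 2 + 9.8 for failing hearts and 1 + 9.9 for donors, a ratio of 1.08. Even 1% cross-reactivity reduces the ratio to 1.5, and an unpurified serum is unlikely to be that selective.

Antibodies against SUMO1 will also bind free SUMO1 and conjugates such as RanGAP1 in the same spot. Preimmune subtraction removes neither contribution, because both arose through immunisation, and normalising to total troponin I does not restore the contrast.

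The groups should therefore look nearly alike rather than twofold apart, and any difference could reflect overall SUMOylation. A better measurement is to immunoprecipitate troponin I from diluted denatured lysate, run a gel and probe the shifted band, at roughly 40 kDa, for SUMO1. A dot blot would require serum depleted against unmodified peptide and SUMO1, then validated with defined 1% and 2% mixtures.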